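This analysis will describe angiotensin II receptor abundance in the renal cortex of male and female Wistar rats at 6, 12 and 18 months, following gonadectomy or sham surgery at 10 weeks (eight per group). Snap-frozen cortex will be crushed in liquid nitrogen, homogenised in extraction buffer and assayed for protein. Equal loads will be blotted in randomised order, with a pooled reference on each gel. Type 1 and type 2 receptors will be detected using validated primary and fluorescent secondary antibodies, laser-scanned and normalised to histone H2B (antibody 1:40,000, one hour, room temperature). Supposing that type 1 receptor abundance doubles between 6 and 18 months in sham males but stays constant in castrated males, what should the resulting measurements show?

The scanner measures fluorescence from antibody bound at each band, so within the linear range the final ratio reports extracted receptor relative to extracted H2B. Either band could therefore move the result.

H2B follows DNA content, and its share of cortical protein could shift with tubular hypertrophy, inflammatory infiltration or the smaller cells expected after castration. To erase a true doubling, however, H2B per unit protein would itself have to double in ageing sham males. To create a doubling where none existed, it would have to halve. Changes of roughly tens of percent are more plausible, and these would alter the size of the effect while preserving the pattern. Histone recovery also depends on the buffer, but uniform extraction should affect the groups similarly. Because equal protein is loaded, any large shift would be visible in the raw H2B bands and could be checked with a total-protein stain.

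An unrelated protein at the receptor's position could add constant signal and flatten the increase. This is a recognised concern with angiotensin receptor antibodies, and background equal to the starting receptor signal would reduce twofold to 1.5-fold. These antibodies are validated, however, so there is no particular reason to expect that much interference. If receptor abundance did not change, the receptor bands should stay approximately level at equal loading.

After scaling to the pooled reference, the type 1 receptor to H2B ratio should be about twice as high at 18 months as at 6 months in sham males and approximately unchanged in castrated males, giving an age-by-surgery interaction. Relative to each group's own 6-month value, that is about 1 to 2 versus 1 to 1. The supposition does not determine the 12-month sham value, the female results or type 2 receptor abundance.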